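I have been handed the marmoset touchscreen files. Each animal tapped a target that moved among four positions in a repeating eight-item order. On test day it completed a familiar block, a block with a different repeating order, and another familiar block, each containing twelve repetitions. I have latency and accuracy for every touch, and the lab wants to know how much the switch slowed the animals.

My first thought is to subtract the outer blocks from the middle one. But twelve repetitions give an animal time to adjust, making the middle block faster, and switching back may slow the last block. Both would shrink my answer.

So I need each animal's median correct latency per repetition, plotted across all three blocks. Before looking, I'll define early as sixteen touches, skipping the opening two if prediction requires two preceding positions. Late will be the final sixteen.

My initial cost is the early median for the new order minus the late median for the first block. If that block shows warm-up or rest effects, I'll use its early window instead. Adaptation is early minus late for the new order, less the same difference in the first block. I'll score recovery separately and keep the first three return repetitions out of any baseline.

Adjustment within two or three repetitions comes from limited human gaze evidence, so marmosets may differ. I'll report the whole-block cost too, and favour its precision if the middle block's curve is flat.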